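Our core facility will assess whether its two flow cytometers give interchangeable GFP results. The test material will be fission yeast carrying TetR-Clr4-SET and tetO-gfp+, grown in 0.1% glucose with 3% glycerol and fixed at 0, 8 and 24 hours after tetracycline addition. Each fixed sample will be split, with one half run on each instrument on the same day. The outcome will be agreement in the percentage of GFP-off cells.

The analysis will be a standard paired comparison. Low glucose weakens silencing of this reporter before tetracycline is added, which matters when a release curve is compared with one from normal glucose to judge memory. Those cultures begin in different states, so their later off fractions cannot be read simply as inheritance. Here, each sample is compared only with itself. Whatever its starting silencing, both instruments receive the same cells in the same state, so the baseline cannot create a disagreement between them.

We will select single cells with equivalent scatter gates and define GFP-off on each instrument by the same rule, using a shared fixed sample of cells without GFP. Run order will alternate, and repeat acquisitions will show each instrument's own variability.

For every sample, we will subtract the off percentage on the second cytometer from that on the first and plot the difference against the pair's mean. All time points will be included as measured, and the mean difference and its spread will be reported as the agreement between the instruments.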